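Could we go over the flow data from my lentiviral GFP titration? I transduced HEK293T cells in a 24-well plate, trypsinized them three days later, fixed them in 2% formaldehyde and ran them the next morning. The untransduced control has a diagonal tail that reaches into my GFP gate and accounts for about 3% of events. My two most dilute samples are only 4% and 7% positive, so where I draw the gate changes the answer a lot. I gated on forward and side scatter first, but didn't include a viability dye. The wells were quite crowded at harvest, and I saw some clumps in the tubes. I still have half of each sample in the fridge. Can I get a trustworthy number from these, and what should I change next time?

Yes, probably. A diagonal tail is usually autofluorescence from dead or stressed cells, which crowding and fixation worsen.

Filter the remaining samples through 40 µm mesh and rerun them soon. Gate singlets on FSC-A against FSC-H, then plot GFP against PE. Autofluorescence follows the diagonal while GFP falls toward its own axis, so draw a polygon leaving about 0.1% of the control positive. Your existing files may allow this already. Viability dye won't work after fixation.

Use wells that are about 2 to 20% positive after background subtraction. Titer in TU/mL is cells at transduction times fraction positive, divided by mL of stock added. Adjacent dilutions should agree within about 30%.

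Next time, seed around 50,000 cells per well, add 2 mM EDTA to the buffer, use a fixable viability dye, and wash out the formaldehyde after 15 minutes.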